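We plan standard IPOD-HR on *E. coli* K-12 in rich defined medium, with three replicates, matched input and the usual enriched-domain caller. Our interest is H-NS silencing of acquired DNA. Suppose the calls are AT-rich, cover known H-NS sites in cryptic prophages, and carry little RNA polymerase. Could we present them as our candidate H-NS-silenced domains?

Best answer: You are inferring occupancy from one saved fraction, so it matters whether your target stays in it. Selective loss makes plentiful things look rare, as when rinsing roots strips off bacterial clumps and strong colonisers give modest counts.

The equivalent here would require H-NS-bound DNA to be depleted from the interphase. That often happens in *Vibrio cholerae*, probably through different partitioning, and there one must call both signs and confirm the negative domains before polymerase subtraction.

You are using the standard protocol in *E. coli*, however, where H-NS domains are recovered and score positive. The known sites among your calls would show that directly. The loss needed to mislead you is absent, so the conventional reading holds. Keep your caller, and report the reproducible, polymerase-poor domains as candidates for H-NS silencing.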